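Reading quickly, I'd call a drug useless if narcoleptic mice had as many cataplexy-like attacks on it as on vehicle. But brainstem cannulation plus vehicle can nearly eliminate the attacks, with stress one possible reason. When the control procedure has already delivered the outcome, even a good drug shows little advantage.

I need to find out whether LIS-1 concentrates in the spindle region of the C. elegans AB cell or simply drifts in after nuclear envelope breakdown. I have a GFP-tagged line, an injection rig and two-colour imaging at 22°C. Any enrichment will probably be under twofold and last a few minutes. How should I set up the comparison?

I'll need a stand-in for doing nothing, and whatever that stand-in does towards my outcome will be discounted. For the mice it was a sham treatment that lowered counts. For me it would be a tracer that brightens the spindle region. The mechanisms are unrelated, but I'd likewise get a false negative, calling recruitment mere drift.

Size-matched dextran would be my reflex, yet it accumulates there after breakdown, whichever of the tested sizes is used. Polyethylene glycol (PEG) doesn't, a contrast that is unexplained and not widely tested. So I'll pick the polymer first, nonreactive red PEG, and then find a size excluded from intact nuclei, probably 20–40 kDa. At least three hours after gonad injection, I'll look for a spindle-to-cytoplasm plateau near one, and only then divide LIS-1's normalised signal by the tracer's.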